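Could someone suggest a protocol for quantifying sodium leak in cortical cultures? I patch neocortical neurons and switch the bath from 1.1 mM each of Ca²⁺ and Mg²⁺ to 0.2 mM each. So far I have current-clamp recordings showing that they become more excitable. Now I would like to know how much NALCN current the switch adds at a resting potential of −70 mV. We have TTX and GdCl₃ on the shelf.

**Best answer:** The natural first move is to hold at −70 mV and see how much of the response Gd³⁺ removes. That could miss as much as two thirds of it. Low divalents can also bring on a voltage-dependent outward current, and because Gd³⁺ blocks both, you get only their sum. Measure where that current is smallest and work back to rest.

1. Include 1 µM TTX throughout, since low divalents move sodium window current toward rest.
2. From −70 mV, give 50 ms steps from −100 to −50 mV in 10 mV increments. Leave leak subtraction off and average each step's last 5 ms.
3. Do this in both baths, then in both with 10 µM Gd³⁺.
4. For each cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Look for reversal well below 0 mV, or outward current that rises and fades at −60 to −50 mV. Either signals contamination. If D is instead straight and projects to zero near 0 mV, just use D(−70).
6. Otherwise, confirm that D(V)/V plateaus at the negative end. If it doesn't, try more negative steps and consider the value unresolved.
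7. Calculate ΔI(V) = D(−100) × (V − E)/(−100 − E), with NALCN's reversal potential E at 0 mV. At rest, that is 0.7 × D(−100). Report D(−70) too.

The result is approximate and is no ceiling. It assumes constant conductance, whereas NALCN expressed in cell lines can conduct less when hyperpolarized, potentially leaving you nearly threefold low. Inward current that decays during a step is a warning, though flat traces prove nothing. Other Gd³⁺-sensitive currents could inflate the value, so firm attribution needs knockdown or knockout.

The outward current is unidentified and the evidence for it is thin, so run step 5 even with a Cs⁺ internal.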